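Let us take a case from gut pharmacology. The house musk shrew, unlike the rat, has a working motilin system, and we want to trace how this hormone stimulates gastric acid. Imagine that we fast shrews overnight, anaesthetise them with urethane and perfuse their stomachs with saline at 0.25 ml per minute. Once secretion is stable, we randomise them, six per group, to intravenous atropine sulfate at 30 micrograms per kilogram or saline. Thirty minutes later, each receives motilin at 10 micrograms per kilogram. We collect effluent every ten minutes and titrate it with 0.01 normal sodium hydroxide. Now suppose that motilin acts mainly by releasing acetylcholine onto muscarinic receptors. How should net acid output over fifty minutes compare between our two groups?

If motilin works mainly through acetylcholine, the outcome depends on whether atropine still occupies muscarinic receptors from 30 to 80 minutes after injection. The dose looks modest, and a small mammal may clear it quickly, so this deserves an estimate.

Thirty micrograms of atropine sulfate per kilogram supplies about 90 nanomoles of atropine per kilogram. Assuming a distribution volume of a few litres per kilogram gives roughly 20 to 40 nanomolar initially, against a receptor dissociation constant near 1 nanomolar. With an assumed half-life of 30 to 60 minutes, roughly 10 to 30 nanomolar would remain at motilin dosing, and several nanomolar at the end. Protein binding and competition from acetylcholine reduce that margin, but substantial blockade should persist, especially early, when a peptide bolus acts most strongly. Losing it would require a half-life nearer ten minutes or less. That is not excluded in shrews, but nothing given suggests it.

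Atropine could also lower basal secretion and so mimic inhibition of the response. Basal output under urethane is generally low, however, and subtracting each animal's baseline measured after pretreatment largely removes this effect.

The saline group should therefore show a clear rise in acid output after motilin, while the atropine group should show a much smaller net output over fifty minutes, approaching zero if the pathway is almost wholly muscarinic. Any remainder could reflect incomplete blockade or a minor noncholinergic route. Similar responses in both groups would count against the supposition, with a muscarinic agonist challenge then serving to confirm the blockade.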